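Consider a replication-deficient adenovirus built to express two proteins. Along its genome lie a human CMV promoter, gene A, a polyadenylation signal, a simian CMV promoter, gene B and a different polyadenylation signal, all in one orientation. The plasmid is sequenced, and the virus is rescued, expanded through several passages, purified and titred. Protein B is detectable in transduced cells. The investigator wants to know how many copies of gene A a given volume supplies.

Equating gene A copies with vector genomes assumes that every genome still matches the plasmid. Follow what happens during expansion to see why that can fail.

The promoters share only about 61% identity overall, but recombination probably needs just short conserved stretches. An exchange between them leaves one hybrid promoter driving B and discards A. Different polyadenylation signals do not prevent this. The shortened genome still grows, contributes to the titre and expresses B, and any growth advantage enriches it at each passage. Three passages can leave very little A.

The measurement follows from this structure. Suppose a sample contains N genomes, of which a fraction f retain A. A backbone assay counts N and an assay for A counts fN. Their measured ratio is kf, where k reflects any difference in assay response. In the parental plasmid f equals 1, so its ratio is k. Dividing gives:

f = (A/backbone in virus) / (A/backbone in plasmid).

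A genome retaining A could have other defects, so f is a ceiling on the intact fraction.

1. Draw the predicted deletion product and select digests that distinguish it, including one that cuts out A separately.
2. Digest purified viral DNA from the working passage next to the plasmid. Look for extra bands and an A fragment that is faint relative to backbone fragments.
3. Obtain f by quantitative or digital PCR. Copies of A per volume equal f times backbone copies per volume.
4. If loss is substantial, remove the shared sequence by pairing CMV with an unrelated promoter such as EF1α, keeping distinct polyadenylation signals. Alternatively, mix two single-cassette vectors if not every cell needs both genes.

The supporting evidence is narrow and qualitative, and supplies no general deletion rate or safe identity threshold. Apply these checks to each construct, including the replacement.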